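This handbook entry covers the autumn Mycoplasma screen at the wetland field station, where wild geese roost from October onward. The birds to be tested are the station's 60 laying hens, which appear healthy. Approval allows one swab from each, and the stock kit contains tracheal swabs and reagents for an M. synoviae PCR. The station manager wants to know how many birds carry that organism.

1. Check the host, because it determines the site. Healthy wild geese need cloacal swabs, as their mycoplasmas favour the cloaca and throat samples miss most carriers. These birds are chickens, in which M. synoviae inhabits the airway, so use the kit as supplied.
2. Swab the trachea gently, because cloacal sampling would find far fewer infected hens.
3. Keep the swabs cool to preserve DNA, and run the usual PCR with controls to reveal contamination or failed reactions.
4. Report positives divided by hens tested, naming the site so that years can be compared.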